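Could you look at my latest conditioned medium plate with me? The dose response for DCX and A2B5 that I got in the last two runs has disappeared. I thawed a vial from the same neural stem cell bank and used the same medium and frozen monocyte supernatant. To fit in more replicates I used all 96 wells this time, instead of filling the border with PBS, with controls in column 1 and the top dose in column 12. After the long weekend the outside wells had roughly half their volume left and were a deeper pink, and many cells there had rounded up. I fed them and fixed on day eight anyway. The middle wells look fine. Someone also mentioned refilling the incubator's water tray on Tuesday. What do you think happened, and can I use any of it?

The outer wells almost certainly evaporated, with no PBS border and probably a dry water tray over the weekend. Losing half the volume roughly doubles the salt concentration, which explains the rounding, and the deeper pink fits concentrated, possibly more alkaline medium. Your controls and top dose were both on the edge, so you lost both ends of the curve. This plate doesn't count against the earlier two runs.

Exclude the whole border by position, since feeding wouldn't have undone the stress. Then map nuclei per well across the inner 60, and drop the next ring too if counts dip there. If the remaining columns cover several doses, look for the previous trend in DCX and A2B5. That would be supporting evidence, but without controls it isn't a third replicate, and I wouldn't borrow controls from another run.

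Repeat with the same reagents in the inner 60 wells, which fit six replicates of ten conditions. Put 200 microlitres of PBS in the border and 150 to 200 of medium on the cells, and shuffle conditions within each row so that dose doesn't track position. For more replicates, add a second plate with its own controls. Feed and check the tray before any long weekend.

If your earlier plates also ran doses from left to right, the shuffled repeat will rule out a position effect there too.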